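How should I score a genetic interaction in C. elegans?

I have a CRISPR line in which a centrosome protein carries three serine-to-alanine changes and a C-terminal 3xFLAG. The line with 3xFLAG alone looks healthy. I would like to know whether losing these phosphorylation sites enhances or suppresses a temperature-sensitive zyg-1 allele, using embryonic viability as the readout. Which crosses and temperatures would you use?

Make a line with the three substitutions and no FLAG before you cross anything. Edit the endogenous gene in your wild-type background, recover independent lines, outcross them, and sequence the whole gene to verify every change and an intact native stop.

Your FLAG-only worms tell you what the epitope does to the normal protein. They cannot tell you what it does to a protein missing three phosphosites, even if you cross them to zyg-1. Such a combined effect can flip your conclusion. The yeast phosphosite allele net1-6cdk is a suppressor of mitotic exit mutants when untagged, but reportedly an enhancer with TEV-9Myc attached.

Next, cross the new lines to zyg-1 and identify homozygotes by genotyping. Score the fraction of embryos hatching from doubles, both singles and wild type in parallel. Use a temperature where most zyg-1 embryos hatch and another where most die, so that either direction is detectable.

The yeast evidence is narrow and partly unpublished, and your FLAG may be innocent. To find out, put both existing FLAG lines through the same crosses and compare all four versions.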